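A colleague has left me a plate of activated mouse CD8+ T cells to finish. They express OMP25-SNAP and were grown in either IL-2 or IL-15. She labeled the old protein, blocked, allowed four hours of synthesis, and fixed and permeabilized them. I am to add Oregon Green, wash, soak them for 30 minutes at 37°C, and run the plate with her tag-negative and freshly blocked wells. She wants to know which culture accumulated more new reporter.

A rushed reading that skipped the soak could count leftover dye as new protein, so I would need a reason to drop it.

In living activated T cells I would have one. Mitophagy carries on during a warm washout, and cells that deliver labeled OMP25 to lysosomes fastest end up looking like poor producers. But these cells were fixed before they ever saw Oregon Green. They cannot traffic mitochondria or maintain acidic lysosomes, so the soak cannot cause that selective loss. An immediate cold reading or a bafilomycin chase would add nothing.

I'll follow her instructions: label, wash, soak for the full 30 minutes, change the buffer and acquire. After gating single cells, I'll check that the samples sit clearly above the freshly blocked and tag-negative wells. Then I'll subtract the matching tag-negative median from each sample's median and compare IL-2 with IL-15. That gives her the relative amount of new reporter present at fixation, which is what she asked for.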